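Can a plant dislike every habitat? It can seem to when ecologists use merged land cover maps. Where the source maps disagree, a location's score is spread thinly across classes, so a species living in poorly mapped country appears to avoid forest, grassland and farmland alike.

Genome researchers meet something similar when locating a protein by the DNA captured with it. Certain sites give more DNA even before capture, probably because they break up readily, and so look falsely occupied. Both measurements carry a passenger.

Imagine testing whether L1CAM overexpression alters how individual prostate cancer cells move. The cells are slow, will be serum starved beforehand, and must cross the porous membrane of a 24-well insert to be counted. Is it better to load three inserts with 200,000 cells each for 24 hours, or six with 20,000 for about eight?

A passenger can bias this comparison as well, since L1CAM affects adhesion. Like map disagreement, stickiness would lower the score, while the less adhesive controls, like easily released DNA, would be overrepresented. On a full membrane the overexpressing cells probably tether each other, and a protein that promotes movement could be declared a brake.

That reversal is possible in long, crowded assays, though documented only narrowly. Choose the lighter load, even for slow cells. Treat eight hours as a first guess, and fix at the earliest countable time, checking that both lines remain mostly single on top. Count whole membranes, run some 200,000-cell inserts for the same period, and calculate the overexpressing-to-control ratio separately for each density.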